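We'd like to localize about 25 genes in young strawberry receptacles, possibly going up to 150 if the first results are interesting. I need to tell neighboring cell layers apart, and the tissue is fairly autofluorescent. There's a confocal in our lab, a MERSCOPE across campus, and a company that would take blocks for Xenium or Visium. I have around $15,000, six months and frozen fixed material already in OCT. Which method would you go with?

I'd use HCR RNA-FISH on your confocal. It resolves neighboring layers, suits fixed frozen sections, and should cover 25 genes for roughly $5,000 to $8,000 using oligo pools, leaving money for troubleshooting.

1. Spend the first month on a pilot. Check RNA quality, then cut 10 to 15 µm sections onto adhesive slides and test a known layer marker, a weakly expressed target and a no-probe control.
2. Take an emission scan of unstained tissue to choose your dyes. Remove chlorophyll with an ethanol series, try ClearSee if needed, and give weak targets the quietest channel.
3. Over the next three months, run about nine sets of three genes, with 20 or more probe pairs per gene where length allows. Use three receptacles per stage and outline cells with Calcofluor White.
4. Keep the last two months for repeats, and store your best blocks sealed at −80 °C for expansion.

If 150 genes becomes a firm goal, or you need all 25 in the same cells, switch to MERSCOPE, where you can troubleshoot locally. Run its sample verification kit before ordering, since a panel and a few runs could consume most of your budget. Xenium is preferable if the company has succeeded with similarly fixed plant tissue. Skip standard Visium, whose 55 µm spots would mix your layers.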